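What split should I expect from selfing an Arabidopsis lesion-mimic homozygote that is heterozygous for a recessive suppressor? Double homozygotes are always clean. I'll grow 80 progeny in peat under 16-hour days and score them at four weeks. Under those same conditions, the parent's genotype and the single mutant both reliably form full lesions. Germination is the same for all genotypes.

Best answer: Predicting from the label "recessive" can mislead, because dominance varies with trait and background. In atips1, one defective SID2 copy prevents lesions, probably by keeping a signal below a threshold, so selfed families are mostly clean.

That reversal requires the heterozygote to be suppressed. Your parent is the heterozygote, and its genotype forms full lesions in the very conditions you'll use. Recessiveness is therefore already established for this trait and background.

Expect the ordinary three lesioned to one clean, or about 60 and 20. Sow as planned, and treat the clean quarter as your double homozygotes.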